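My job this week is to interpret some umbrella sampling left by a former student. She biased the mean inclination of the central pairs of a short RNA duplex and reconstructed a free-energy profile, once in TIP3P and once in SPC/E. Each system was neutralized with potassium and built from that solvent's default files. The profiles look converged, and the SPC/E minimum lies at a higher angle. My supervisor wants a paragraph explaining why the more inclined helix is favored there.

My first thought is hydration, but default files mean that she probably changed potassium along with the water. I will check its radius and well depth. The usual SPC/E version sits more often in the major groove and on phosphates, plausibly screening backbone repulsion. Umbrella sampling reflects that just as an unbiased run would, and equal ion numbers do not guarantee equal binding.

So I need two more profiles, with each water carrying the other's ions, in matching boxes with the same windows. They will serve purely as diagnostics. From all four, I will calculate the reweighted mean inclination. Within each water, I will subtract the value with TIP3P ions from the value with SPC/E ions. The average of those differences is the ion effect, and the rest of the original gap belongs to water. If they disagree beyond sampling error, I will report an interaction.

I also need reweighted counts of K⁺ within about 3.5 Å of RNA, to see whether binding follows the ion set. Until then, my paragraph can only call ions the likely main cause.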